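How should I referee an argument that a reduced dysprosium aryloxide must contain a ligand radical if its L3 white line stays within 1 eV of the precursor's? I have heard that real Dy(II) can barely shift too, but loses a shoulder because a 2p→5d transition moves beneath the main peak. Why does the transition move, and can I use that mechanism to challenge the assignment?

You are treating a suggested interpretation as settled. The transition may move that way, but your report should rest on the behaviour itself. An electron entering 5d perturbs the 2p core weakly and lowers dysprosium's white line by 1 eV or less, compared with 7–8 eV for 4f. That alone defeats the argument.

The shoulder lies 2–3 eV below the peak and does vanish on reduction in the tris(trimethylsilylcyclopentadienyl) complex. Before anyone relies on it for an aryloxide, it needs checking on an independently characterized Dy(III)/Dy(II) pair with such ligands.

Ask for that check, followed by spectra of product, precursor and their 1:1 mixture, collected against one foil with an unfocused beam under vacuum at 8–100 K. Second derivatives, gridded and smoothed alike, will show the shoulder as an extra minimum. Once validated, its loss would support mainly metal-centered reduction, with room for some Dy(III). Also request UV-vis before and after irradiation, and then an air exposure to see whether the peak climbs to the trivalent position.

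Recommend major revision, with the ligand-radical claim withheld until it has evidence beyond peak position.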